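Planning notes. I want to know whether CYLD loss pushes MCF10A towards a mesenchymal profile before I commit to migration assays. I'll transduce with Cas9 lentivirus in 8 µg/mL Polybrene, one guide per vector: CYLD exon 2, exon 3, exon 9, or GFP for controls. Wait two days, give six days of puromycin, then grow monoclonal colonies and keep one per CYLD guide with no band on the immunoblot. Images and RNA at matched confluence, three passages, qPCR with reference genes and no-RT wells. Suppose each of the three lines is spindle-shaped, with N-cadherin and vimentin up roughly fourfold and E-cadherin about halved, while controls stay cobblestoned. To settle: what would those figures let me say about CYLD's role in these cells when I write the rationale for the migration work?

Polybrene, lentivirus and puromycin can all stress MCF10A, but your GFP-guide cells receive them too and stay cobblestoned, and those exposures end weeks before you collect RNA. Cutting DNA is specific to the CYLD guides, but three different sequences are unlikely to share an off-target effect.

Cloning deserves more thought, because sparse MCF10A cells become spindly and raise vimentin, and individual clones vary. Matched confluence over three passages largely deals with the reversible density effect. For stable variation to explain the result, mesenchymal clones would have to be common enough for you to pick three out of three by immunoblot alone. Even at an illustrative one in five, that chance is under 1%. Just take the GFP controls through the same cloning, and don't choose colonies by shape.

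Those figures would support writing that CYLD loss shifts MCF10A towards a mesenchymal profile in three independently targeted clones, with spindle morphology, roughly fourfold higher N-cadherin and vimentin mRNA, and halved E-cadherin mRNA. That suggests CYLD helps maintain their epithelial state and is a sound rationale for the migration assays. Describe it as an EMT-like shift, leaving mechanism and motility to be tested.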